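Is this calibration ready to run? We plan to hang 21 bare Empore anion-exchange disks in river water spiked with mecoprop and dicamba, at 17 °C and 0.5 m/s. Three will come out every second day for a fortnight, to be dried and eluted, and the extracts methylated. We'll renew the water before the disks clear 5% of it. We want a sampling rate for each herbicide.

Best answer: Most people would ask about depleting the tank, but your renewals are well inside the usual 10% limit. My concern is that the schedule assumes the collector will last as long as the experiment. When a material wears out partway through a time series, the losses all fall at one end of the curve, and replicates of the same age offer little protection.

For you, that means days 8 to 14, or twelve of your 21 disks. In river water at this speed and temperature, bare disks can start losing their structural integrity after about seven days, for reasons nobody has established. Expect late disks that are hard to handle or process at all, which no extract cleanup will fix.

Keep bare disks for screening over one to four days. For this job, cover each with a 0.2 µm polyethersulfone membrane, soaked overnight in methanol and rinsed, and calibrate that assembly. Fit each herbicide's uptake curve and take its sampling rate from the points up to its half-time, since even covered disks can be halfway to equilibrium in six days.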